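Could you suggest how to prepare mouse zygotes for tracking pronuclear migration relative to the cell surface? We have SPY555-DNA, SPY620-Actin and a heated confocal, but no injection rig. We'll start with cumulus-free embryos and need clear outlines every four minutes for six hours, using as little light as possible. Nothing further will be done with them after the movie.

You need plenty of signal from labels added outside a cell that comes with its own coat. In such cases people often reason that small molecules pass through pores, so the coat can stay. That shows only that some labeling is possible, and leaves open how much the preparation costs you.

For mouse zygotes the coat is the zona pellucida, and removing it with acid Tyrode's reportedly makes labeling with your two dyes much stronger. This rests on one laboratory's observation and has no established explanation. With it on, expect fainter outlines, leaving you to lose tracks or add the light you hoped to avoid.

Take the zona off first. Watch a few zygotes at a time in acid Tyrode's, retrieve them as soon as it dissolves, and wash through several KSOM drops, gently, as they'll be sticky and fragile. Stain in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for 1.5 hours at 37°C in humidified 5% CO₂, without oil. Wash into medium with each dye at 1:1,500, transfer to the chamber, and only then add oil. Find your lowest workable exposure on zygotes prepared this same way, because settings from intact embryos may saturate them and deliver unnecessary light.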